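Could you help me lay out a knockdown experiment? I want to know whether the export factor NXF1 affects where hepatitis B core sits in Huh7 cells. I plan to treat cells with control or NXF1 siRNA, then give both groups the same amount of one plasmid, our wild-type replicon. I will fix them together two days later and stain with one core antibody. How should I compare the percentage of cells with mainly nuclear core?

Percentages like these come from sorting stained cells by where their core has accumulated at the moment of fixation. They reflect import, export, expression level and anything else delivered with the replicon.

That last item matters for mutants in core's arginine-rich domain, which usually need a polymerase plasmid to replicate. In Huh7 cells, that helper is reported to tend to lower the share with mainly nuclear core. Your only plasmid is a wild-type replicon, which makes its own polymerase. You have no helper to titrate, and the ordinary comparison is right.

1. Seed both groups at equal density, with coverslips for imaging and parallel wells for lysates.
2. Use two independent NXF1 siRNAs and a nontargeting control at equal concentrations, to help recognize off-target effects.
3. Deliver the replicon from one master mix. Leave one well without it to define background staining.
4. Confirm knockdown and compare core levels by Western blot. Check viability too, since NXF1 exports most cellular mRNA. Low expression can itself favor nuclear core, so match levels before interpreting a shift.
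5. Fix and stain together, add a nuclear counterstain, and keep the microscope settings constant.
6. Code the coverslips and classify core-positive cells as mainly nuclear, mainly cytoplasmic or mixed.
7. Divide mainly nuclear cells by all core-positive cells. Repeat on separate days, and estimate the difference between groups with each independent experiment as a replicate.

Your control siRNA group provides the baseline, which may well include substantial nuclear core. Go ahead with the single plasmid and compare each knockdown directly against that group.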